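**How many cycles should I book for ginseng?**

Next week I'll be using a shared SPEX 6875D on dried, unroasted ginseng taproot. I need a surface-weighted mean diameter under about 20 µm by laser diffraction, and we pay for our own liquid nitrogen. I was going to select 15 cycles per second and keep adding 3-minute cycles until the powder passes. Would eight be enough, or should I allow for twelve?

**Best answer:** Book four, and turn the rate down to 10 cycles per second. With ginseng in this mill, the top speed produces about twice the mean diameter. At 15, the powder stops getting finer around the fourth cycle, so going on to eight or twelve would just spend nitrogen.

Make each cycle 3 to 4 minutes long. Less leaves the powder coarser, and more buys nothing. A 5-minute precool and 1 minute of cooling between cycles will do. You should get a surface-weighted mean of about 15 µm, though there will still be some large particles. Don't compromise on 12, or drop to 8, as either makes the diameter at least 50% larger.

If your reading comes out near 15 µm, keep that program for the whole batch. If it is far higher, your load or vial may favor another rate. In that case, run equal loads at 8, 10, 12 and 15 for four 3-minute cycles, at least twice each in mixed order. Take the finest if it beats 10 by more than your repeats vary, and otherwise stay at 10.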